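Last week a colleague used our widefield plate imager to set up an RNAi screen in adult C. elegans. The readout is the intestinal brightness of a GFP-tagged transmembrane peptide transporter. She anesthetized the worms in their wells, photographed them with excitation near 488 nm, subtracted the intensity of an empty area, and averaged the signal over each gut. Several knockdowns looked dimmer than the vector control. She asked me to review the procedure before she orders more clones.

Her averages combine GFP with gut granule autofluorescence, which subtracting an empty area does not remove. A knockdown that merely reduces granules would pass as a hit.

This is an endpoint assay with a membrane-anchored reporter, so I recommend heat fixation. She should collect worms in tubes without anesthetic, rinse in S medium, remove most liquid, and add about 1 ml of 95°C water. After prompt cooling, they go back into S medium and the plate. She should find the briefest exposure, between a few seconds and a minute, that extinguishes the granules. Anchored GFP generally withstands this.

The method has little quantitative validation. On untagged worms, she should confirm that (fixed − background)/(live − background) is well under one. On tagged worms, she should compare pattern and brightness with live siblings in granule-free regions at higher magnification, holding settings constant.

Heating rounds the lumen and could shift intensity measurements, so hits need checking in live animals. Any follow-up with cytoplasmic, peripheral membrane, nuclear interior or mitochondrial reporters should stay live, since heat preserves them badly.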